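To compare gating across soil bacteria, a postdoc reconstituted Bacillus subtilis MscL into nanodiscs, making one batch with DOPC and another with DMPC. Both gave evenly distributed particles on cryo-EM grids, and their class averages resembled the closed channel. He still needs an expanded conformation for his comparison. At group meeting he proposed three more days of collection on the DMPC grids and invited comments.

Most people would likewise keep the thinnest lipid and hunt for a rare flattened class. However, more movies cannot shift the population, and expectations drawn from liposomes can be reversed inside a scaffold. For E. coli MscL, it is the longer, high-melting DSPC that favors expansion in discs. That is known for only one channel, so he should screen his homolog before booking time.

He should prepare channel, MSP1D1 and detergent-solubilized DSPC at about 1:1:80 by moles, incubate for 40 minutes at room temperature, and remove detergent with beads overnight at 4 °C. Heating toward the 55 °C transition might undermine the effect, while merely chilling DMPC is no substitute.

Next he should spin-label a tolerant site on a moving helix and record DEER in DSPC and DOPC. With measured and simulated closed distributions P and Q each summing to one, the overlap is Σ√(PQ). The earth mover's distance is Σ|F_P − F_Q|Δr, where F is cumulative probability and Δr is bin width. DSPC earns the microscope time if it consistently gives less overlap and more distance than DOPC.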